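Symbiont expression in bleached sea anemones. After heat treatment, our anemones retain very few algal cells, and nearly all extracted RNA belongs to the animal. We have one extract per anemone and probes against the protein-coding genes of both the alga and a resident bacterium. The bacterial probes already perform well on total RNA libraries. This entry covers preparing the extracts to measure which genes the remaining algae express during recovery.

1. Poly(A)-select a separate aliquot before building and capturing algal libraries. Coding probes may let abundant, multimapping rRNA through, even when bacterial captures are about 90% coding.
2. Keep total RNA for the bacterium, because selection discards its messages.
3. Budget for about half of algal-mapped reads being countable. Without selection, assume 20-30%, using 20% for the palest animals because scarce targets fare worse.
4. Sequence the palest sample first, retaining multimappers, and measure its coding and rRNA shares. Results differ between laboratories, so these allowances need checking.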